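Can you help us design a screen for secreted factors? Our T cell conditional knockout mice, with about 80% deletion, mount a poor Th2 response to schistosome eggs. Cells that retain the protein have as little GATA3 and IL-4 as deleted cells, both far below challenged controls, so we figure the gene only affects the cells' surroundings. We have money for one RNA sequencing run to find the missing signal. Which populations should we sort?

Hold the sequencing until you know where the defect lies. A gene needed inside each cell for Th2 differentiation could give this same pattern: deleted cells fail, IL-4 runs short, and the intact fifth fails too. Your screen would then mostly list consequences of a collapsed response. That explanation is plausible but unproven, and mixed chimeras will test for the intrinsic defect.

Transplant equal amounts of CD45.2 mutant and CD45.1/CD45.2 control marrow into irradiated CD45.1 mice. This should bring gene-sufficient cells to 1 − (0.5 × 0.8), or 60%. Give eggs no sooner than eight weeks later. Verify a strong control donor response, preferably against control-only chimeras, and cut the mutant share if it is weak. Then compare GATA3+ IL-4+ frequencies between control and protein-negative mutant donor cells, pairing within mice.

If mutants remain impaired, sort both donors' activated CD4 cells from those chimeras and sequence them to find the intrinsic program, remembering that escapers will dilute the differences. If both donors respond normally, a search for environmental signals is justified, with IL-4 the first candidate.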